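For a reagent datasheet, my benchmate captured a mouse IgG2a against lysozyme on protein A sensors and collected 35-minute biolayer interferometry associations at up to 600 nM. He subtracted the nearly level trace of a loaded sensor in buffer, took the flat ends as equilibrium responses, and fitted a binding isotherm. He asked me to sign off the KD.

Subtracting a loaded buffer sensor is standard, but it corrects only for free antibody leaving. Some antibodies are shed faster after binding antigen, so his flat ends could conceal continued binding offset by loss, despite the level reference.

I would have him follow 600 nM for as long as two hours, alongside buffer, unrelated-protein and unrelated-antibody controls. If only the specific raw trace declines faster than buffer, he should switch to covalent immobilization. I will sign off the existing KD once covalently attached antibody reproduces both that value and the curve shapes.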